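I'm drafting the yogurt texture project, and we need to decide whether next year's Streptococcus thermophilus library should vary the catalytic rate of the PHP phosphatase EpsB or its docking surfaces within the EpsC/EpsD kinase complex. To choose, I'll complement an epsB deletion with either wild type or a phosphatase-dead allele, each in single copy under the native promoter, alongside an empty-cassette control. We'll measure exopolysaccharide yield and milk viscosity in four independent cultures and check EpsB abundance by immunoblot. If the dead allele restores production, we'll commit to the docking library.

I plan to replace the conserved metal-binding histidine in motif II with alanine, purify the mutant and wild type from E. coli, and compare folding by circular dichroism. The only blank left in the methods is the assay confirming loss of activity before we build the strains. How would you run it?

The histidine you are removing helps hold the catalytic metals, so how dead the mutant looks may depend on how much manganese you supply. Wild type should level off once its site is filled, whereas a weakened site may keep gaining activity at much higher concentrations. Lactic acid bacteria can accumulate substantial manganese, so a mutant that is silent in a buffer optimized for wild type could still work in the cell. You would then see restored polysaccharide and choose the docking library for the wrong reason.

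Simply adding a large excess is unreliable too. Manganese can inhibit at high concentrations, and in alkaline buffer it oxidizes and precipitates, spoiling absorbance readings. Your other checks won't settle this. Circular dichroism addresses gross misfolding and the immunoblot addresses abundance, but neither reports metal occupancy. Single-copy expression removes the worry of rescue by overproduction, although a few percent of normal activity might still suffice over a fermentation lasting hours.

Which substrate would reveal that much residual activity? A small molecule such as p-nitrophenyl phosphate, or even a phosphopeptide, lacks the contacts that hold EpsD beside the active site. A weakened enzyme could look dead on both and still dephosphorylate its partner, which is the reaction your decision depends on.

I would therefore assay phosphorylated EpsD itself. Produce it in E. coli with the activating region of EpsC and purify it away from ATP. Incubate it with wild type, mutant or no enzyme, at a pH where wild type works well and with about 1 mM manganese chloride so that a weakened site has a chance to fill. Use plenty of phosphatase, sample over several hours, and immunoblot for phosphotyrosine relative to total EpsD.

Build the strains only if wild type clears the signal while the mutant still matches the enzyme-free control at the end. If the mutant removes phosphate, substitute the conserved catalytic arginine instead and put that protein through the same test.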